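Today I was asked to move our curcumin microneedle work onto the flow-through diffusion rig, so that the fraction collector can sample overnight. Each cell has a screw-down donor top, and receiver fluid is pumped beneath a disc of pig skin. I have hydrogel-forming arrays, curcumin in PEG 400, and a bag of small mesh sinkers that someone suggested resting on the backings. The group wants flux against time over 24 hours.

Pumping the receiver changes nothing above the skin. My needles still need tissue water to swell, since they will take up almost no PEG 400. If a sinker shifts and an array rises early, I could collect a whole night of blank fractions and blame the curcumin. I need a restraint that is fixed to the cell and leaves the backing accessible.

I will have a 0.5 mm steel spacer and a rigid open grid cut to fit each cell. With the skin attached under the spacer and resting on dental wax, I will press the array in for 30 seconds. Then I will lay the grid on top and screw the donor down, trapping both steel parts. The spacer gives the gel room to grow. The solution goes in last, and I will seal the top and collect the first fraction by 15 minutes.

I am borrowing lightly tested dimensions from static cells, so my first run will check for leaks, swollen needles still in place, and a complete pattern of stained holes.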